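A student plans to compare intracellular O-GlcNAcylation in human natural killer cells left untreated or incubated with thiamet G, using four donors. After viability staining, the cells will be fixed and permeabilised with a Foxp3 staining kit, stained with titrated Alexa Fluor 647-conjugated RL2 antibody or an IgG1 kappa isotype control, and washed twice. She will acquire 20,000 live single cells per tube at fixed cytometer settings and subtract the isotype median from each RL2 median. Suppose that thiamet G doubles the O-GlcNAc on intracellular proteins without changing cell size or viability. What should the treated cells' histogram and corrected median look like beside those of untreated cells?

The main thing to consider is what else contributes to the RL2 signal. Because the cells are stained after permeabilisation, the antibody can reach both the surface and the interior, and an isotype control would not correct for specific surface binding. Some extracellular protein domains do carry O-GlcNAc, but they are few compared with the thousands of modified nuclear and cytoplasmic proteins, and ordinary surface glycans are poor RL2 ligands. Even if an unchanging surface component supplied a tenth of the corrected signal, a doubling would still read as 1.9-fold. It would have to dominate to hide the effect, which is unlikely. Fc receptor binding should also be small, since mouse IgG1 binds NK cell CD16 poorly and both conditions have the isotype subtracted.

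A more relevant limit is that RL2 recognises a subset of O-GlcNAc sites, including those on nuclear pore proteins. Sites that are already heavily occupied cannot double, and crowded epitopes may not all bind antibody, so fluorescence need not track total O-GlcNAc exactly. That could change the size of the increase, but with titrated antibody and a global doubling it is very unlikely to erase it. The Foxp3 kit suits the measurement because it retains proteins while opening the nucleus to antibody.

You should see the treated RL2 histogram shifted to the right as a whole, with a broadly similar shape on a logarithmic axis and probably some overlap with the untreated peak. The isotype histograms should stay low and nearly superimposed. The corrected median should be higher in each donor's treated sample, roughly twice the untreated value or somewhat less, with a full doubling corresponding to about 0.3 log units when background is small. The plan is sound, and you can report that ratio for each donor as the increase in RL2-detectable O-GlcNAc.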